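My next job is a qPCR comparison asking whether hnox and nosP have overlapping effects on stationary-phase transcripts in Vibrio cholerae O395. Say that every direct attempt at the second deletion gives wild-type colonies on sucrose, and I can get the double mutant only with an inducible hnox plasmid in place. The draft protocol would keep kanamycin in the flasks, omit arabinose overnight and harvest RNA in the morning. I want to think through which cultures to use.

The draft treats the plasmid as life support, but all I would really know is that it helped me make the strain. This particular double mutant is viable after curing, and its growth is close to normal apart from a slight lag in minimal medium. The construction barrier has no established cause, so I won't write that hnox itself overcomes it.

Omitting arabinose could leave enough protein to hide a transcript change, and kanamycin adds another variable. Getting rid of the plasmid matters most, so this is my order of work.

1. I'll freeze the starting isolate, then subculture it in plain LB for a few days. A parent with the same plasmid gets identical treatment.
2. I'll replica plate roughly 100 colonies from each line with and without kanamycin, keeping the sensitive ones.
3. I'll have the starting and cured genomes sequenced, confirm that the plasmid is gone and record every difference from wild type.
4. For each unplanned mutation, I'll put the intact gene back, verify that it is expressed and follow growth. I'll also delete that gene by itself and run my qPCR panel on that strain.

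Those last steps have a concrete reason. The established mutant lacks a small piece of nadC, a succinate transporter gene, even before curing. Supplying nadC doesn't alter its growth. Deleting nadC alone doesn't significantly shift several transcripts that change in the mutant, but my targets may be different ones. Any later proteomics would need its own nadC control too.

I'd return to depletion, measuring the protein that remains, if the parent alone shed the plasmid or my cured clones were very sick or dependent on suppressors. Otherwise the RNA will come from wild type, each single mutant and the sequenced null, all grown free of drug and inducer. The passages go first on my calendar.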